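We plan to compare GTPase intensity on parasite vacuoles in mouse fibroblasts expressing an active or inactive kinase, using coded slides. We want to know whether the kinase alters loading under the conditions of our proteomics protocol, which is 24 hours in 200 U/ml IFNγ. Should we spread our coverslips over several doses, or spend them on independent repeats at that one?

Observer bias is the usual objection, but coding the slides deals with it.

What made me pause was the reliance on one generous condition. A response pushed to its ceiling can conceal a substantial defect. A weakly colonising Borrelia mutant can match its parent in immunodeficient mice, probably because both approach a maximum burden. Similarly, 200 U/ml IFNγ can hide a kinase's effect on loading, probably by supplying more GTPase than it can handle.

That misleads you only if you extend the result to weaker induction, or declare the kinase ineffective in general. Your question concerns the proteomics conditions alone. If loading is unchanged there, that is the correct answer, whatever happens at lower doses.

Choose the repeats at 200 U/ml, compare intensities as planned, and state the result for that dose.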